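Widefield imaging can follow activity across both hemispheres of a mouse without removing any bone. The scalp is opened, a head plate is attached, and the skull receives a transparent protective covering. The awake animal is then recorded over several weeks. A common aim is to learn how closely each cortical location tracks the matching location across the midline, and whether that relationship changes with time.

The covering largely determines how many of these pairs can be measured. Traditional cyanoacrylate and methacrylate coatings harden at their own pace, tending to retain bubbles and develop drying marks too late for repair. Each resulting blind patch also makes its mirror region unusable for paired analysis.

The preferred material is therefore Norland Optical Adhesive 61 (NOA61), which remains workable until exposed to ultraviolet light. Once the plate glue has dried, a small drop is placed centrally, a coverslip is lowered, and the gaps are filled from the edge. The surgeon removes all bubbles under magnification, and only then shields the eyes and cures the adhesive until solid.

The bone needs no chemical treatment. EDTA does not appreciably improve vessel visibility, while the striking transparency produced by urea and detergent usually fades within weeks.

Support for this preparation is limited to about a month in young adults, and laboratories report mixed outcomes. New users should verify it by measuring obscured area divided by window area at surgery and every week afterward.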